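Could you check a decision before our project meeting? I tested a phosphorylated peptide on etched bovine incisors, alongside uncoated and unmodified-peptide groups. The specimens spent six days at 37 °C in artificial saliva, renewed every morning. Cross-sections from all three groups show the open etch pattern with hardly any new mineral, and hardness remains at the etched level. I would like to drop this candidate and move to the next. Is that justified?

Yes, move on. A negative result can mislead when a strongly supersaturated buffer covers coated and uncoated enamel alike with disordered mineral, hiding any guidance from the peptide. That calls for about six days in a medium that deposits more slowly. Your specimens have already had six days in artificial saliva, and their surfaces are still exposed, so no deposit is concealing an effect. Report that the peptide produced neither ordered regrowth nor hardness recovery under these conditions, and screen the next candidate with the same protocol.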